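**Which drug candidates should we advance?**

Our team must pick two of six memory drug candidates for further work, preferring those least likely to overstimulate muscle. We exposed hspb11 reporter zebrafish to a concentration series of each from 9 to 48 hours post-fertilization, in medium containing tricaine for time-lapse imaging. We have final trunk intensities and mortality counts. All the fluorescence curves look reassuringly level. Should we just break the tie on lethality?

**Best answer:** Fluorescence from this reporter appears to reflect muscle hyperactivity, so it is informative only when muscle can become overactive during exposure. Tricaine prevents that, even with strong inducers such as acetylcholinesterase inhibitors. Your level curves therefore cannot establish a tie, and you might advance the worst offender.

Repeat the series with freely moving embryos, anesthetizing them only for the final picture. Use 20–30 per concentration and vehicle group, with parallel drug and vehicle groups in tricaine. Look for increased twitching along the way.

At each concentration, divide average trunk intensity by the vehicle average from the matching anesthetic condition. A rise that disappears under tricaine points to an activity-dependent effect. Fit the unanesthetized data, allowing a downturn at high doses, and find where each curve first passes a cutoff above control noise, such as 1.5-fold. Compare that concentration with the lethal range, and favor candidates that neither induce nor kill near their useful concentrations.

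Test swimming before you commit, since this reporter can miss compounds that simply weaken movement.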